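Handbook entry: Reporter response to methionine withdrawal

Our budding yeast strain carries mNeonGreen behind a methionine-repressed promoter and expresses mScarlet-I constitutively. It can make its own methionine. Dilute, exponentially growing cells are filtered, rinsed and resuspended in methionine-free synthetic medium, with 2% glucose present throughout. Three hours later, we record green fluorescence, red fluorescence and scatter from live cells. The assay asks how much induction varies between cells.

Hastily discarding the red reference would let general expression differences pass for variable induction. That reference becomes inadequate after glucose withdrawal, when some cells acidify and lose mNeonGreen fluorescence while mScarlet-I stays bright. Such experiments need a red reporter divided by forward scatter. These cells always have glucose, so proceed normally.

1. Keep single, unbudded cells, because joined cells blur individual values.
2. Divide each cell's background-subtracted green by its background-subtracted red, which corrects for general expression.
3. Compare the distribution with a methionine-fed culture, which supplies the uninduced baseline.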